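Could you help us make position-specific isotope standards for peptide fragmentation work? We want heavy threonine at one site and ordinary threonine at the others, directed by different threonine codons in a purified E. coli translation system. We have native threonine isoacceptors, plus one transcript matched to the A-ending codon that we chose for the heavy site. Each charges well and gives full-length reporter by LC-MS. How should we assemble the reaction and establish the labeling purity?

The most important change is to replace your native threonine tRNAs with transcripts too. Label placement depends on relative strength at each codon. A native tRNA can beat a correctly paired transcript despite a mismatch, probably because its modifications improve contacts with EF-Tu and the ribosome. That would put light threonine at your heavy site, and testing tRNAs singly cannot reveal it.

1. Transcribe every threonine isoacceptor you need. Make sure the tRNAs supplying other amino acids do not bring native threonine tRNAs back in.
2. Obtain hyperaccurate S12 ribosomes, because transcripts can misread too. At a codon's third position, these refuse an anticodon G opposite A but still accept C opposite A, so they complement the first step without replacing it.
3. For calibration, charge each transcript in its own tube with a distinguishable threonine isotopologue.
4. Pool them, derivatize an aliquot and digest it with nuclease P1. Check by mass spectrometry that the charged species are equally abundant, adjusting if necessary.
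5. Run a separate reporter for each of the four codons, using about 5 µM of each tRNA at 37 °C for 30 minutes. Leave out free threonine and threonyl-tRNA synthetase so that recharging cannot scramble the labels.
6. Wherever peptides lie within four daltons, subtract natural isotope overlap. Calculate each reader's share as its corrected intensity divided by the summed corrected intensities.
7. Choose two codons clearly dominated by different tRNAs. Be prepared to give up your A-ending choice, since such codons are especially exposed.
8. Translate a template containing both, check the intact mass and locate the label by fragmentation.

This approach rests on leucine and valine in vitro, so your calibration must establish whether it transfers to threonine. Some sharing may remain, and an unmodified wobble uridine can read a G-ending codon that lacks a good competitor. Compare the measured shares with the purity your standards require before scaling up.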